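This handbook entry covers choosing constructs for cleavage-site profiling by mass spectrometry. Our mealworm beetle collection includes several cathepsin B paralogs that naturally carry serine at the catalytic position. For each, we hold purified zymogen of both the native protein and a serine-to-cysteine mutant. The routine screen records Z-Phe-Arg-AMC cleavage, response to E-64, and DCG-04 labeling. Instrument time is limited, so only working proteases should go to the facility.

1. Prepare mutant and parent identically, because their difference decides selection. Include substrate blanks, a pepsin-only mock, unprocessed zymogen, and an active relative.
2. Activate with immobilized pepsin at pH 4 and room temperature, sampling densely from the first minute. Restored enzymes may peak within minutes and then digest themselves.
3. Add 10 µM pepstatin A, remove the beads, and assay immediately to limit losses. Start with 70 nM enzyme, 25 µM Z-Phe-Arg-AMC, and 2 mM DTT. Compare initial slopes across pH, since the optimum may shift.
4. Shortlist mutants whose rates rise reproducibly with processing and concentration while parent and mock stay at background. Similar parent activity suggests contamination.
5. Confirm protein digestion with pepstatin present. Check on a gel that the processed parent survived, since a degraded control proves nothing.
6. Keep qualifying mutants even if E-64 inhibits weakly or DCG-04 labeling fails. Other substitutions can impair ligand binding, so these filters can discard working proteases. Evidence for this is thin, so titrate each mutant against an equally preincubated vehicle control.
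7. Make profiling digests with freshly activated enzyme, because stored material may have decayed.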